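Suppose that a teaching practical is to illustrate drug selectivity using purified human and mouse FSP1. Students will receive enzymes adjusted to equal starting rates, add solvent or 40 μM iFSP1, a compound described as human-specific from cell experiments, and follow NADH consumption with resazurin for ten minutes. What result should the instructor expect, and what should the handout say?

Model answer: Unequal enzyme activity might seem likely to spoil the comparison, but the starting rates are matched. The weak point is that a single large dose is expected to reproduce, with pure proteins, a distinction established in living cells. Such a distinction can turn out to be a finite gap in potency, which a large dose overshoots.

Whether it does so has to be measured for each system. Here the IC50 values are about 0.33 μM for human FSP1 and 13 μM for mouse, and the mouse inhibition is unexplained. Assuming a Hill slope of 1, the students will see about 1% of human activity and only 25% of mouse activity. If promised an unaffected mouse enzyme, they would blame their pipetting for a correct result.

The handout should say that iFSP1 is human-specific in cells but only about 40-fold selective in this assay, so that 30–40 μM substantially inhibits both proteins. The instructor should run dose-response curves beforehand with the class reagents, and add a condition near the geometric mean of the IC50 values, about 2 μM. That should leave roughly 14% of human and 86% of mouse activity, with the ranges printed for students taken from the instructor's own curves.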